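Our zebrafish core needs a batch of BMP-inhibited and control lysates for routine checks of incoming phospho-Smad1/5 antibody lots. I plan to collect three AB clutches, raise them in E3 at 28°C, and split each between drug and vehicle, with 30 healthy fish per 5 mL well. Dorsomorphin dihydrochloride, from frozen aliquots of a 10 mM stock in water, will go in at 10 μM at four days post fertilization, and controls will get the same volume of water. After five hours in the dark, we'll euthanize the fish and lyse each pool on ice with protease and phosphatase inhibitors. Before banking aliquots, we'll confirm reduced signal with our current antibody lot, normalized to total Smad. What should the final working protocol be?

Each treated well needs 5 μL of stock, which supplies 50 nmol of dorsomorphin. Some will stick to plastic or partition into the remaining yolk, but 30 larvae occupy a tiny fraction of 5 mL, so I doubt they will exhaust the bath. The salt could convert to poorly soluble free base on dilution, though that is a modest risk at 10 μM in E3. It brings only about 20 μM of acid equivalents, which the larvae should tolerate for five hours, and darkness limits photodegradation.

Uptake at four days may be slower than in early embryos, so suppression could be partial. Still, phospho-Smad turns over quickly once the receptors are inhibited, and five hours should be ample. Dorsomorphin also inhibits AMPK and VEGF receptors, which would matter if I were explaining a phenotype, but I only need lysates with clearly different amounts of the epitope.

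After euthanasia, the controls could lose phosphate or the protein could degrade, shrinking that difference. Cold lysis with both inhibitor classes addresses this, and total Smad will distinguish lost protein from lost phosphorylation. Any of these failures, if large enough to matter, would show on the blot I already plan before banking.

I'll go ahead as written. I'll raise three AB clutches in E3 at 28°C and split each at four days into wells of 30 healthy fish in 5 mL, adding 5 μL of either 10 mM stock or water. After five hours in the dark, I'll euthanize the fish, lyse each pool on ice with protease and phosphatase inhibitors, and bank aliquots of the pairs that show reduced phospho-Smad1/5 relative to total Smad with our current lot.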